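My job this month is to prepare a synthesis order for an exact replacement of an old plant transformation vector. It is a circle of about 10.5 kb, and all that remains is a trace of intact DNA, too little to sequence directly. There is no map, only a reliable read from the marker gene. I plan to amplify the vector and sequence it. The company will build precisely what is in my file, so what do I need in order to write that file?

I should amplify with PrimeSTAR GXL and two inward-facing primers in the marker gene, at unique, non-overlapping sites with their 5′ ends about 130 bp apart. On 8–11 kb circles, that gives the short fragment and also the whole circle with the 130 bp repeated. Sub-picogram input is enough, which suits my trace.

My reflex would be outward primers, but their product lacks any bases between them and carries my oligos in place of the binding sites. I'd be patching part of the order from an old read.

The long inward product has no gap. After de novo assembly I must merge the contigs into a circle with the overlap counted once, or I'll pay for a duplication. I can't assume that a variant under a primer survives in the internal copy, so I'll check both sites with a separate PCR from flanking primers.

First I'll run both orientations on a dilution series. If the inward pair gives a vector-sized band, I'll gel-purify it and base the order on its sequence.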